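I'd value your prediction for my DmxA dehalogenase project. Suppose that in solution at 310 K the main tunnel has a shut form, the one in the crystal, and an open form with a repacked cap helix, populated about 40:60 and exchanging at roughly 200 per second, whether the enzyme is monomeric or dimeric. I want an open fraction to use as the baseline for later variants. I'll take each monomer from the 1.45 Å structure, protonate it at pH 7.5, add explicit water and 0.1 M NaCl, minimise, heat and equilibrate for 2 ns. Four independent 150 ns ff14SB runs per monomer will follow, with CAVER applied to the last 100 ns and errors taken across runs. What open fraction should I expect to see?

The obvious expectation is about 60% open, since that is the solution population and it doesn't depend on dimerisation. But simulations only recover that figure if they cross between the two forms many times, and all of yours start shut. So is there time for the cap helix to repack?

An exchange rate of 200 per second with a 40:60 split means opening at about 120 per second, so a shut molecule waits roughly 8 milliseconds on average. Assuming two monomers, your eight runs total 1.2 microseconds. That gives roughly a one in 7,000 chance of seeing even one opening. The force field could get the barrier wrong, but it would have to speed opening by thousands of times to produce a single event.

CAVER may still flag some frames as open when side chains briefly widen the bottleneck, depending on your probe radius. Those would be fluctuations within the shut form. The runs will probably agree nicely too, giving small error bars simply because they share the same starting state.

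To get a baseline, you would need enhanced sampling along a cap-repacking coordinate, ideally started from both forms and checked against 40:60, or an experimental population measurement such as NMR.

With the protocol as written, expect essentially 0% of the true open form, which cannot serve as the equilibrium baseline for your variants.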